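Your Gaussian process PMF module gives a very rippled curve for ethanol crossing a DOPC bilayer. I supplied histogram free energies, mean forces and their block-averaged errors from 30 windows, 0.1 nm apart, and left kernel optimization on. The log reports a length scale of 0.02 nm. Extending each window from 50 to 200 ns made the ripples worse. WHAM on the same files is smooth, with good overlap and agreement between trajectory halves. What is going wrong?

Most likely the fit is treating your block errors as the only noise. They cover sampling error, but the noise must also absorb kernel mismatch and unmodeled correlations. Longer runs shrink the error bars but leave those mismatches, so the optimizer shortens the length scale to chase them. Your smooth WHAM result argues against needing more sampling.

Instead of fixing the noise, infer one variance for histogram values and one for mean forces along with the kernel parameters. Start the length scale at 0.3 nm, try other starts too, and expect noise above your block estimates. The profile should match WHAM, though its band may still be too narrow.

If ripples remain, fit the mean forces alone, then the histogram values alone:

1. If only the histogram fit ripples, suspect the window offsets or bin errors. Each window's unbiased free energies need their own unknown constant, and bins are correlated. Include both effects, and drop sparse tail bins.

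2. If both are smooth separately, they disagree with each other. Check signs and units. For a bias of ½k(x − x₀)², the gradient is −k(⟨x⟩ − x₀), located at the sampled mean.

3. If the force fit also ripples, check for slow bilayer relaxation by lengthening the blocks until the errors plateau.

As a fallback, use forces only and bound the length scale below at about 0.15 nm. The profile should change little between fixed length scales of 0.2 and 0.4 nm. If the optimizer sticks at the bound, a mismatch probably remains, and you can report WHAM with block bootstrap errors meanwhile.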